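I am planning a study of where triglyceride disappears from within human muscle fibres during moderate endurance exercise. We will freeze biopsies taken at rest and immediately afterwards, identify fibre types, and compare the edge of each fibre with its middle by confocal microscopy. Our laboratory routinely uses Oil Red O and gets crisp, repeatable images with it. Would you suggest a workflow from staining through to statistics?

The choice that matters most is the dye, so use BODIPY 493/503. Even crisp Oil Red O images can miss half the droplets or more, exaggerate the peripheral share, and show loss only at the edge when the middle is losing lipid too.

Place each person's biopsies together on a slide. After fixation and labelling for fibre type and laminin, incubate with BODIPY for 20 minutes away from light. Excite at 488 nm and state the emission range. Finish imaging in about a day, because droplet counts can decline with storage and repeated imaging.

Begin with 13 or more fibres of each type per biopsy, refining that number by subsampling a larger pilot set. Analyse edge bands of 2 µm and 5 µm against the remaining interior. At uniform thresholds, report droplet size, density and content (100 × stained area / region area). Test region by time, and check that changes exceed the coefficient of variation across serial sections (100 × SD / mean).

BODIPY has not been proven unbiased, so examine some samples by electron microscopy if possible.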